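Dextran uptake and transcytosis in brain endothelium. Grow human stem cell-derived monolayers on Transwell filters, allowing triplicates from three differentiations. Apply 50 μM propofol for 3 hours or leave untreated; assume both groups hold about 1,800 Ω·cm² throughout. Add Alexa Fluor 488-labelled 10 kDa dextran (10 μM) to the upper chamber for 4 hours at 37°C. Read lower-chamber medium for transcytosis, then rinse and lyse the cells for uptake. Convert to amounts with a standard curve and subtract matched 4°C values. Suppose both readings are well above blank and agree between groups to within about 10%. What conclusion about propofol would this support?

Let's follow the dextran and ask what else could put fluorescence in each sample. It could pass between cells, so if propofol loosened the junctions, extra leak might imitate transcytosis or conceal a fall in it. But we have about 1,800 Ω·cm² in both groups throughout. Junctions that restrict small ions that well should pass very little 10 kDa dextran, and we have no sign of a difference between groups. To hide a real effect, leak would have to change by just the compensating amount without moving resistance, while the separate uptake measurement also happened to agree. That is unlikely.

Next we consider the cold control and the surfaces. Dextran can remain on cells and filters after rinsing, and the 4°C subtraction removes most of that contribution. Cooling also slows diffusion and can alter junctions, so it is an imperfect measure of passive leak. That limits the accuracy of the absolute transport rate, but should affect both groups similarly.

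Then we check whether the drug and label do anything unintended to the readout. Propofol absorbs and emits in the ultraviolet, far from our detection wavelengths, and Alexa Fluor 488 is largely insensitive to endosomal acidity. Plastic takes up some propofol, so 50 μM is a nominal dose, but none of this gives us a plausible way to erase a substantial difference in fluorescence.

Provided the corrected signals remain clearly positive, we can conclude that this 3-hour exposure to nominally 50 μM propofol has no appreciable effect on fluid-phase uptake or transcellular transport of 10 kDa dextran over the following 4 hours. We should leave room for changes of around 10% or less. The finding does not extend to receptor-mediated transport or, if the drug is removed before adding dextran, to effects that reverse immediately on washout.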